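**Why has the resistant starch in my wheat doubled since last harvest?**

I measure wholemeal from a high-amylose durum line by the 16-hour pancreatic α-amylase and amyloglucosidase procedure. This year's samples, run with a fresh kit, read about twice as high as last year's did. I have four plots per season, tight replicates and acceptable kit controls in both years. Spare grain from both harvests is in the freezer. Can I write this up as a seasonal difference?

**Best answer:** First look up the lot numbers of the α-amylase itself. Two lots labelled with equal activity can produce a twofold gap on identical wholemeal while the kit controls hardly change. If your lots differ or are unknown, you have not even established which harvest is higher.

Mill the frozen grain identically and assay all eight plot samples together with one lot, on a dry-weight basis. Include normal and high-amylose reference wholemeals as well as kit controls. Then repeat, replacing only the α-amylase with another lot. This matters because the size of the shift varies by flour, so the ratio between harvests could also change. Give both ratios, and conclude only what holds for both.

Do not rescale last year's figures using the controls or a single flour. Purified starch cannot replace the flour either, although it helps with diagnosis: if the lots agree on starch from your grain but disagree on wholemeal, that implicates the flour matrix.

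Evidence for this effect is limited, and it does not identify which lot is accurate.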